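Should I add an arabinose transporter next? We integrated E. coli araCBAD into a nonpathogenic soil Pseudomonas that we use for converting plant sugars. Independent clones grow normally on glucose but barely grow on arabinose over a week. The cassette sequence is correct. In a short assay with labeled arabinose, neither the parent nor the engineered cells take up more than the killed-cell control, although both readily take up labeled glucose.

Rejecting a transporter because some Pseudomonas strains do better without one would leave your cells starving. Go ahead and add it.

The reason for caution elsewhere is that an imported component can be harmful. In P. taiwanensis with a XylE-containing xylose module, existing uptake can suffice, and adding E. coli araE can cause long, erratic lags until mutants take over. That pattern calls for testing what to remove.

Your cells have no imported transporter to remove, and even the parent shows no arabinose uptake. You have direct evidence of a missing step.

Integrate araE under a few promoters of graded strength, beginning with weak ones, and keep araCBAD alone as the control. Repeat the uptake assay, then grow independent clones on glucose and on arabinose at your working concentration. Record the lag and the slope of ln(OD) against time. Keep the weakest promoter that gives prompt, reproducible growth at a useful rate.

Reports on added transport vary between labs, so let that series show whether AraE suits your host.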